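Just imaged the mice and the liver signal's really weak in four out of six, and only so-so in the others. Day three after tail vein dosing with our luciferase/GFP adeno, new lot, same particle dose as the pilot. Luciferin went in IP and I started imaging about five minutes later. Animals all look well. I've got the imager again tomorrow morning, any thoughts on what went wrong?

My best bet is partly missed tail vein injections, given the variation, plus imaging too early. The new lot may also have fewer infectious units per particle, which would lower all six.

Tomorrow, give fresh luciferin at 150 mg/kg IP and image belly up every few minutes for 30 minutes, using the pilot's settings. Signal usually peaks around 10 to 20 minutes. Keep the tails in view, since a bright injection site suggests a missed vein.

If the signal recovers, it was timing or luciferin delivery. If all stay low with clean tails, compare both lots on cells at equal particle doses and read GFP and luciferase. If only luciferase is down, check the viral DNA by digest, since tandem CMV promoters, if your vector has them, can recombine and delete the gene between them. If injections were missed, repeat in fresh mice with warmed tails, because antibodies will undermine redosing.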